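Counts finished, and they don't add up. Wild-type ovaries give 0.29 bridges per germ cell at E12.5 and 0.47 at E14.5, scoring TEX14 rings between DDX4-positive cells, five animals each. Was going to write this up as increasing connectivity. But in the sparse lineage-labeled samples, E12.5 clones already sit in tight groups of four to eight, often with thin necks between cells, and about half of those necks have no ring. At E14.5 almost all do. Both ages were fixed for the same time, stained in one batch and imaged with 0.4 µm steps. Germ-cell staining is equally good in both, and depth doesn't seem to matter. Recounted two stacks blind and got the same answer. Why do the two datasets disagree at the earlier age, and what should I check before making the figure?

Most likely your ring count underestimates connections at E12.5. TEX14 accumulates after bridges form, so many lack it at E12.5 while most have it by E14.5. The lineage label shows necks whether or not they carry TEX14. If you're missing half, as your necks suggest, 0.29 could really be nearer 0.6, which would erase the increase. Your controls make a staining or counting artifact unlikely.

First, revisit the ringless necks in the raw TEX14 channel. Early TEX14 forms patches that would fail your ring criterion, so rescore both ages including them.

Then stain both ages, including labeled clones, for RACGAP1, TEX14 and DDX4. With TEX14 hidden, count RACGAP1 rings or bars joining two germ cells, checking each in 3D because midbodies and remnants also stain. Then score each for absent, partial or complete TEX14. Requiring both markers would bring back the undercount.

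A RACGAP1-only ring isn't necessarily open or lasting, so add tubulin or Aurora B in a subset. Necks with RACGAP1 but no midbody microtubules favor stable bridges low in TEX14. Dense microtubule bundles indicate recent divisions, which could either stabilize or be cut. Necks with neither may be protrusions or contacts between separate sisters. If it stays ambiguous, photoactivation or serial EM can test continuity.

For the figure, plot RACGAP1 bridges per germ cell beside the fraction with any TEX14, per animal. With only your current data, label the axis "TEX14 rings per germ cell" and show the fraction of necks with a ring beside it. You can say that TEX14 rings become more frequent, which maturation alone could explain, but I wouldn't claim increasing connectivity.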